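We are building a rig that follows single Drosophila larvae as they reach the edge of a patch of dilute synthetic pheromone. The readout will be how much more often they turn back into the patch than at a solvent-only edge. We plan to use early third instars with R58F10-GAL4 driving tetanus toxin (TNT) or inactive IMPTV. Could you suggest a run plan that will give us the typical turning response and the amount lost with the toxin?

Make room in every session for a third genotype, carrying UAS-TNT and empty attP2 in place of the driver. With your driver and dilute pheromone, IMPTV larvae keep only part of the attraction shown by non-expressing larvae, though more than TNT larvae keep. Expect that to carry over into turning, where an IMPTV reference would make both of your quantities too small.

Match backgrounds, use one coating dose and shuffle the genotype order. Average within each larva, then calculate the means B for non-expressing animals, I for IMPTV and T for TNT. Estimate B − T, B − I and I − T with confidence intervals. These give the total loss, the loss without cleavage and, assuming similar expression in the toxin lines, the added loss from synaptic block.

Should IMPTV come out low, harm from the protein is one candidate, along with the driver, insertion and background. Running each transgene alone will help narrow it down, and backcrossing a weak line might help. Meanwhile, take the typical response from B and report B − T as the amount lost.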